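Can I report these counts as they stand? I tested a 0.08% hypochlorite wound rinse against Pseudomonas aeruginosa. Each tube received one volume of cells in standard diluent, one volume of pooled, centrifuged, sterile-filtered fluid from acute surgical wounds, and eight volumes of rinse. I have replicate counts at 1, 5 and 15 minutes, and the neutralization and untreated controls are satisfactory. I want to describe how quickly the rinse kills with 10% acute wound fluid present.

Yes, the ordinary calculation answers your question.

Chlorine results become misleading when an artificial load stands in for exudate but consumes chlorine differently. A little albumin tends to allow too much killing, while albumin plus erythrocytes can allow too little, even at a similar protein content. People who need a substitute do better with peptone and low albumin.

Your tubes contained acute exudate itself, at the concentration you want to describe. Its peptides and other chlorine-consuming components were already there, so you have no substitute to correct. Standard diluent was also the right choice, because peptone broth would have added extra demand on top of the fluid's own.

For each time, subtract log10 of the surviving count from log10 of the starting count in the test mixture, allowing for dilutions. Give the mean and spread across replicates, and express results below the detection limit as minimum reductions. Describe how the pool was collected, and state that the figures apply to suspended bacteria in 10% acute exudate. Nothing needs repeating.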